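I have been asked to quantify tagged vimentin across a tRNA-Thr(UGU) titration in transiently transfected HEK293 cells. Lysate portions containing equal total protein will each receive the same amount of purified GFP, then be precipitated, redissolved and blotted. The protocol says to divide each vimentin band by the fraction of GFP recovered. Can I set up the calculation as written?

This tRNA does raise codon-optimized GFP when HEK293 cells make it from a co-transfected plasmid, and dividing by that signal would understate a target's increase. My GFP, however, goes in as finished protein after lysis. The cells never translate it, so its signal tracks losses during handling, just as intended. I will calculate recovery as GFP recovered divided by GFP added, divide each vimentin signal by that fraction, and compare the doses with the empty-vector control. The protocol stays as written.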